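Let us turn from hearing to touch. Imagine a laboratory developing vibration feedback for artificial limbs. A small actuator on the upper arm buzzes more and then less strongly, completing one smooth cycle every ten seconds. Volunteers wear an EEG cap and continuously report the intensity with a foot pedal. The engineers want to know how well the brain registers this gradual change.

You might add up all the harmonics, but the rating task can itself produce peaks at 0.2 and 0.3 Hz while leaving 0.1 Hz nearly untouched. So measure only the fundamental, subtracting its neighbors' mean log power from its own. Before doing that, strip out brief responses that recur each cycle, because they can masquerade as slow following. Accept that nothing reliable may remain. Our limited evidence concerns sound and heat, so repeat the vibration without the pedal and compare each frequency. Count a harmonic only if it survives there, and measure it there.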